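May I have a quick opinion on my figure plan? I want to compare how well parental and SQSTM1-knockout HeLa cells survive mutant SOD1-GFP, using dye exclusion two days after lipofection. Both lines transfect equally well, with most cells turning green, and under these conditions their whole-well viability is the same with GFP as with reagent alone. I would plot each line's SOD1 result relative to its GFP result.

Keep GFP as your reference. A tag misleads when it is toxic to one of the lines being compared, as mCherry is to SerpinB2-knockout fibroblasts carrying an empty GFP vector, because the division then masks shared damage. Both of your lines are well transfected and lose no viability to GFP, so there is nothing to mask. GFP wells also match your test wells for DNA uptake and expression.

Use equal plasmid amounts, divide SOD1-GFP viability by GFP viability within each line and experiment, and plot those ratios.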